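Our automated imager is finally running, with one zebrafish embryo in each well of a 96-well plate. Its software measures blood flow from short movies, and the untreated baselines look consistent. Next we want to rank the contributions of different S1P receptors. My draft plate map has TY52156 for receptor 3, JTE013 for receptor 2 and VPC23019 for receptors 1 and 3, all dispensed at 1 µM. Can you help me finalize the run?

Run a calibration plate first. Your map uses mammalian targets, so even perfect flow measurements could be credited to the wrong receptor.

Working bath concentrations are 50 to 100 times your planned dose. At 100 µM, expect the TY52156 wells to report on S1pr1. At 50 µM, VPC23019 wells probably reflect combined blockade of S1pr1, S1pr2, S1pr3a and S1pr5a. JTE013 does not reverse S1pr2 overexpression at 50 µM, so unchanged flow would not exclude that receptor. These expectations rest on limited phenotypic evidence, and other doses or timings may behave differently.

For calibration, give each block of wells embryos injected at the one-cell stage with a single zebrafish mRNA. Start with 150–300 pg of s1pr1, 20 pg of s1pr2, or 300 pg of s1pr3a or s1pr5a, and adjust for consistent defects. Cross every receptor with every drug and vehicle from 5.5 to 24 hours post fertilization, using extra plates for replication.

Compare the proportions of abnormal embryos. Label a treatment with one receptor's name only if it rescues that group alone. Then run the flow screen and verify hits genetically.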